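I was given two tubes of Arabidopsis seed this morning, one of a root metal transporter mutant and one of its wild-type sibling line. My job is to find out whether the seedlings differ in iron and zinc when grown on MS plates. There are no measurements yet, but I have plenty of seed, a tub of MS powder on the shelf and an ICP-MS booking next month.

A quick run with that tub could make a medium-dependent zinc difference look like a general property of the mutant. Premixes can contain citrate, which standard MS lacks, and it can pull iron down and affect zinc differently in each genotype. Shared plates would not cancel that, and elemental analysis of the agar would miss it.

First, I will make my baseline from individual salts. In mg per litre, I need NH₄NO₃ 1650, KNO₃ 1900, MgSO₄·7H₂O 370, KH₂PO₄ 170 and separately dissolved CaCl₂·2H₂O 440. My 1000× stocks will supply final amounts of H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025. A 100× stock, stored dark, will provide final amounts of FeSO₄·7H₂O 27.8 and Na₂EDTA·2H₂O 37.3.

After checking my other additives for citrate, I will split each batch three ways. Adding 0, 0.5 and 1 mL of 100 mM citrate per litre gives me 0, 50 and 100 µM. Each portion gets KOH to pH 5.7, then agar and autoclaving. I will also ask what chelators and stabilisers the tub contains and run it alongside, plus the product behind any published result I compare against.

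Both genotypes go on everything. I need at least three pools of roughly 200 seedlings per combination, all exactly ten days old. I will try for day 13 too, because a gap may develop with age even without citrate.

Then I will divide mutant by wild type for each metal and medium, and test the genotype-by-citrate interaction. Steady ratios would suggest citrate hardly matters here. If the tub disagrees with my baseline, I will see whether adding its citrate concentration recreates its result.

My report will give medium sources and citrate levels, and label any citrate-dependent phenotype conditional. The evidence behind this precaution is slim and the mechanism unknown, so I will rely on my own ratios and claim nothing about soil.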